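The crystal violet assay is designed to measure how much biofilm bacteria build in a well. Dissolving the stain pools a ring at the air surface with a film on the floor. When the ring is heavy, substantial growth of the floor film barely shifts the reading, so the regions are best scored separately. In general, a total is a poor guide to a change confined to one of its parts.

**Worked case**

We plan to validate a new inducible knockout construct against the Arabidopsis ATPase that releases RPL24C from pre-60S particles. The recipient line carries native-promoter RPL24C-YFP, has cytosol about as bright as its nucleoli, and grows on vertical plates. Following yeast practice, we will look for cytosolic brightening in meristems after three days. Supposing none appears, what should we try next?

Particle-bound RPL24C corresponds to the floor film, and free RPL24C to the ring. The image pools them, so a lack of brightening cannot exclude retention. Dilution alone would merely weaken a rise, but this reporter goes further: its cytosolic signal declines when release is blocked, for reasons still unknown. Redesigning the construct now might mean discarding one that works.

The two pools cannot be told apart by position, as ring and floor can. The next move is therefore to image YFP-NOG1-1, which is normally nucleolar and whose release, by inference from yeast, requires RPL24C removal. Compare induced and control roots on day three at identical settings, scoring increased mean cytosolic intensity after background subtraction. Then isolate cytosolic 60S fractions on sucrose gradients from callus induced for six days. Mass spectrometry, normalized to total signal, should show more RPL24C, NOG1-1 and BUD20 if the construct blocks release.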